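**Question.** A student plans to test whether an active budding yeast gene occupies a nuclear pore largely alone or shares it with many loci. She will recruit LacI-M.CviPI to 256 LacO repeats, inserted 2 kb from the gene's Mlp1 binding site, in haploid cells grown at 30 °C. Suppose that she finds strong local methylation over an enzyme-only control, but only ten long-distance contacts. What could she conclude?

**Model answer.** The argument would rest on how little is seen from a position next to a fixed attachment. A recorder that works by contact reports only the space it visits, and tight tethering probably shrinks that space. A sparse record can therefore mean either few neighbours or little reach.

The array is her recorder, and the pore holds it through the Mlp1 site. Her count is likely to err low, favouring the solitary model whether or not it is true. Local methylation shows that the enzyme is recruited and active, but says nothing about reach.

She could conclude only that she has ten candidate partners. Viewpoints within about 3 kb of a pore site yield several-fold to over tenfold fewer distant contacts than those at 6–9 kb, so her low count may be a placement effect. She should repeat the experiment with the array 7–9 kb from the nearest Mlp1 peak in either direction, keeping induction and analysis unchanged. A large rise would implicate placement, and only a count that stayed low would support a gene with few partners.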